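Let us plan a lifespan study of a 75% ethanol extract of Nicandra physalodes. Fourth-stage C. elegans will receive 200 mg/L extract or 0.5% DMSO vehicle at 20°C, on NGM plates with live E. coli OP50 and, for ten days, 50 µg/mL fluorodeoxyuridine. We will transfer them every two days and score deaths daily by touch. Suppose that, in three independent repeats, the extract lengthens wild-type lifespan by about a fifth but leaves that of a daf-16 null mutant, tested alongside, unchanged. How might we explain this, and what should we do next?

Let's start with what we score: the day a worm stops responding to touch. That depends on the worm's physiology and also on its food, so we should ask what we would see if the extract did nothing to the worm itself.

It might suppress OP50, reducing either food supply or late-life bacterial colonisation. The mutant cannot fully exclude this, because some dietary restriction regimens need DAF-16. But restriction would require a substantial fall in available food, and we supply a fresh lawn every two days. Also, 200 mg/L is a modest dose of crude plant extract against E. coli, whose outer membrane excludes many plant compounds, and fluorodeoxyuridine already restrains bacterial growth in both groups for ten days. If reduced colonisation were responsible, we would expect the infection-sensitive daf-16 mutant to benefit too. A bacterial explanation is therefore possible but less likely.

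Could the mutant simply be too frail to respond? It is shorter-lived, but DAF-16-independent interventions can still extend its life, and it lives long enough for us to see a gain of a fifth. Fluorodeoxyuridine could also interact with stress responses, but with equal exposure in both groups, that would limit how widely the result applies without removing the extract's effect.

Our best reading is that the extract extends lifespan in a way that requires DAF-16/FOXO, plausibly through reduced insulin-like signalling or a mild stress response. This does not yet show that DAF-16 is activated or directly targeted. Next we should look for nuclear entry of DAF-16::GFP and induction of targets such as sod-3, check that restoring daf-16 restores the response, and test daf-2 mutants for further extension. An OP50 growth curve, pumping counts and one lifespan run on killed bacteria would check the food route, and a run without fluorodeoxyuridine would test generality. We can then fractionate the extract to find the active constituents.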